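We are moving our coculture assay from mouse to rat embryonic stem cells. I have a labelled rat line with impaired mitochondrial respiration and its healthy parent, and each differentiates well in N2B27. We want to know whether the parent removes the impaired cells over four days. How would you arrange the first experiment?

Make seeding density your first variable, and favour sparse wells. Defective mouse cells die when proline represses their protective stress response, and crowding can spare them, probably by depleting proline. A dense plate alone could therefore give a false negative. That trend varies between labs and may not transfer to rat, so test it.

Plate 10,000, 20,000 and 40,000 total cells/cm², each with matched monocultures. Renew a constant volume daily, supplying about 0.2 mM proline. Score 1 − (impaired cells' expansion together / their expansion apart). If scores are low, reduce seeding first, provided monocultures still thrive.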